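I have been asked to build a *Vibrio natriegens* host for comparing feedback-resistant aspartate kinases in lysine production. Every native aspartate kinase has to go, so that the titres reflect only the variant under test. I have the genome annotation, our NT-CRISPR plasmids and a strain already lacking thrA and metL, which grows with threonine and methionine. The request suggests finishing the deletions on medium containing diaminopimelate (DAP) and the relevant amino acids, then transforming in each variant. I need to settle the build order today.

A *V. natriegens* cell that cannot make DAP does not appear to be rescued by DAP in the agar, possibly because it imports too little to build its wall. Aspartate kinase lies upstream of DAP, so the suggested order would probably give me no mutants at the last deletion, whichever editing method or extra nutrients I tried. My starting strain is no reassurance, since its remaining kinases still feed the pathway. I need a working kinase in the cell at every stage.

1. I will list all the isozymes, expecting at least four including ThrA and MetL, and decide which goes last.
2. Before that deletion, I will introduce a curable helper expressing an active aspartate kinase constitutively. This is the step the project depends on. Its origin and marker must be compatible with the editing plasmid.
3. I will check that the helper contains neither the guide target nor the homology arms.
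4. I will make the final deletion on our usual salt-supplemented rich medium, selecting for both plasmids. Alongside it, I will edit an empty-vector strain on DAP. If only the helper strain yields deletions, that points to failed feeding rather than failed editing.
5. I will identify mutants by PCR from outside the arms and by sequencing, confirming that every native copy is gone. Complemented cells will not need DAP, so I cannot screen on that.
6. I will cure the editing plasmid, bring in each variant on a compatible vector, and only then cure the helper. After dropping antibiotics, I will measure retention over a production run's worth of generations.

The warning rests on failed constructions in one background, with uptake unmeasured, and this workaround is standard practice rather than proven here. If anyone insists on an empty host, I will first shut off a tightly regulated kinase in the mutant and compare growth across DAP concentrations, with lysine, threonine and methionine present.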